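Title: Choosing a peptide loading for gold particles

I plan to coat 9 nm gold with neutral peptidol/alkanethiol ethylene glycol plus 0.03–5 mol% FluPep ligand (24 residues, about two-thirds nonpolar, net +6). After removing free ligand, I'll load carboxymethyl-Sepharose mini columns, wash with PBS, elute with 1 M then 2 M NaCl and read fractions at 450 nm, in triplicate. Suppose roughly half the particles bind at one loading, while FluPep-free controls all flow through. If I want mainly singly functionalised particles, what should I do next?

Your bound fraction tells you how many particles carry at least one peptide, provided one is enough to retain them. With random incorporation, 50% binding corresponds to a Poisson mean of about 0.69 peptides per particle. About 35% of all particles then carry one and 15% carry more, so the bound pool is roughly 69% singly functionalised.

The hydrophobic peptide could stick to the support, which your FluPep-free control would not reveal. However, Sepharose is very hydrophilic, and a +6 peptide has a strong electrostatic reason to bind carboxymethyl groups. Any extra sticking would still mark peptide-bearing particles, so it would matter mainly if it prevented recovery. Elution with salt and near-complete recovery across your fractions would rule out a significant problem.

If retention required several peptides, the calculation would underestimate loading. Six clustered charges on an otherwise neutral particle make single-peptide capture plausible, and your titration checks it: at low loading, the bound fraction should fall roughly in proportion to the peptide added, rather than dropping much more steeply.

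I would next reduce the FluPep mole fraction about six- to sevenfold from the half-binding value, going below 0.03 mol% if necessary, and aim for about 10% binding. That gives a mean near 0.1 peptide per particle, with about 95% of bound particles carrying exactly one. Scale up to offset the low yield, discard the flow-through, and collect and desalt the salt eluate. If you need more material, a threefold reduction should give about 20% binding with roughly 89% singles.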